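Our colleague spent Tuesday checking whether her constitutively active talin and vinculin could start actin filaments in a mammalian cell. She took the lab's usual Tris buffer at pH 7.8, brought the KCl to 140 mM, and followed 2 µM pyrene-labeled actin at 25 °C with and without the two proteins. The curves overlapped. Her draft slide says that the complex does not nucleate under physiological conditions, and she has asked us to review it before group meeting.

Overlapping curves can arise when salt screens the electrostatic contacts that a complex needs to stabilize actin nuclei. In cool, alkaline buffer, expect talin-vinculin nucleation to disappear well below cellular salt levels. Warmth and lower pH favor actin assembly, plausibly providing more nuclei, and the complex can work well in 100 mM KCl. She changed only the salt, so her negative may be false.

The essential correction is to match temperature, pH and salt together. She should use 37 °C and pH 7.0 with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Tris loses about 0.03 pH units per degree of warming, so she should adjust the pH warm, preferably using MOPS, then prewarm the mixture and measure the temperature in the cuvette.

Actin will assemble faster by itself, so she should first try it alone at 1.5–2.5 µM and use less if the lag is unreadable. Next come actin alone, each protein and the pair, with one partner titrated through the low micromolar range. Each maximum slope is divided by the matching actin-only slope.

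She also needs an activity control at 25 mM KCl, pH 7.8 and 20 °C, since nothing yet shows that her complex works. Seeds would test only the actin. Two negatives would point to the preparation or its activation. Talin must have its autoinhibition released, beyond merely exposing vinculin-binding sites, and vinculin must have both head-tail contacts disrupted.

If the warm reaction is positive, she can step toward 150 mM KCl at unchanged temperature and pH, as activity above 100 mM is unestablished. She should confirm nucleation by TIRF filament counts and measure capping, which can tolerate more salt, by elongation from about 100 pM spectrin-actin seeds. Any claim about cells must await a repeat with profilin, which greatly reduces this nucleation.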